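One changed base under a primer can hide an entire gene copy from a PCR copy-number assay. What strikes me in my reading is that the replicates agree beautifully, all of them one copy short.

Transposon mapping in plants has a related weakness. One end of an insertion can give plentiful reads and the other none, probably because local sequence affects amplification and alignment. Both losses seem to follow the sequence, so repetition would probably preserve them.

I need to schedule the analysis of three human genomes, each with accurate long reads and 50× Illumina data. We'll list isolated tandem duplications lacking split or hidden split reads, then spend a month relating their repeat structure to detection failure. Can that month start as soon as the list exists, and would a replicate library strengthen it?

My list would also be defined by what fails to turn up. A junction could vanish like the hidden copy or the silent end, and a replicate might simply lose it again. I'd spend the month attributing to repeat identity failures that mostly have another source. Some three quarters of unsupported duplications have junctions that short reads could distinguish, but hardly any accurate reads span them. Poor sequencing is the probable reason.

I'll therefore schedule classification first. On an accurate consensus of each allele, with 2 kb flanks, I'll count error-free junction reads and calculate the share of read-length breakpoint windows scoring higher against the duplication-edited reference than the original. Shares below 0.3 go forward as uninformative junctions. Shares of 0.5 or more with under five reads get reported separately as likely sequencing failures.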